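When is a background unsafe to subtract? I have been reading about rock weathering, where new minerals are estimated by extracting weathered grains and deducting the yield of fresh ones. Fresh grains can yield more, probably because crushing exposes reactive surfaces, and the estimate then goes negative.

Leukaemia pharmacology has a counterpart. PIR3.5 is meant to show how much killing by the inhibitor IPA-3 is incidental, yet in certain lines it inexplicably kills more than the inhibitor does. In both cases the reference generates the very signal being sought.

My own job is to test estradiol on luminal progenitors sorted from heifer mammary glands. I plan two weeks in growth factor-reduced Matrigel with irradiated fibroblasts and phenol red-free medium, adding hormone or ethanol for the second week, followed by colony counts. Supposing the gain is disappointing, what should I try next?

My zero point includes a second cell type, and anything it contributes gets deducted along with the true background. The ethanol co-culture corresponds to the crushed rock or the lethal control compound, so I could write off a working hormone. One difference helps me: rock has to be crushed for those extractions, whereas my feeders may be dispensable.

In human breast cultures, fibroblasts alone can almost double luminal progenitor frequency, and probably hide much of estradiol's effect, leaving about 13% instead of twofold. Findings vary among labs, and I can only suspect it in cattle.

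So I will pilot progenitors alone at 50,000 per 50 µL gel, where human cells can maintain themselves. If mine survive, I will test 10 nM estradiol there, alongside feeder wells of equal epithelial density. Masking should show as feeder vehicle wells climbing above input, with a smaller hormone gain. Spare gels will go for PGR, GREB1, H19 and ESR1 at 24 hours, and possibly day seven. PGR generally rises in human cultures, but I won't reject mine just for flat PGR and TFF1.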